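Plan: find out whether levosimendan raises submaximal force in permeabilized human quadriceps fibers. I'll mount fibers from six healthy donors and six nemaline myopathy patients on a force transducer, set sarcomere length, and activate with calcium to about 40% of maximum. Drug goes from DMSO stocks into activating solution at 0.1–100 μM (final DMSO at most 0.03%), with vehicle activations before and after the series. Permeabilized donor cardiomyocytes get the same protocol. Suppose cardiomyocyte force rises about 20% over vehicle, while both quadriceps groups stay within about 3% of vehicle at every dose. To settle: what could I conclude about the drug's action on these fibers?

Let's start with what this assay relies on. Levosimendan was characterized as a sensitizer in heart muscle, where it binds calcium-loaded cardiac troponin C. So we need that target, access to it, and room for force to rise. Permeabilization gives us access, and 40% activation puts us on the steep part of the force-calcium curve, where a small shift shows clearly.

Does quadriceps have the target? Slow fibers express the same troponin C as heart, although with different troponin I and T partners, while fast fibers have another isoform. We could therefore dilute a real response by sampling fast fibers. But quadriceps is very roughly half slow, and nemaline muscle is often slow-predominant. A 20% response in slow fibers would give us about 10% overall. To stay within 3%, we would need roughly 85% fast fibers in both groups, which is unlikely. Myosin typing of the mounted fibers would confirm the mix.

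We might also wonder whether DMSO shifts the baseline. At 0.03% we have about 4 mM, far below the percent-level concentrations that appreciably affect myofilaments. To hide a response, it would have to cancel the drug at every dose, despite also being in our vehicle activations, which bracket any rundown. The cardiomyocytes respond in the same solvent, and they also show us that the drug is active as prepared.

We can conclude that levosimendan at 0.1–100 μM produces no meaningful acute increase in submaximal force in these healthy or nemaline quadriceps fibers, under conditions where it sensitizes cardiac myofilaments. Any effect is at most a few percent. That argues against direct calcium sensitization as a way to strengthen these muscles, while leaving open actions that need intact membranes, metabolites or blood flow.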